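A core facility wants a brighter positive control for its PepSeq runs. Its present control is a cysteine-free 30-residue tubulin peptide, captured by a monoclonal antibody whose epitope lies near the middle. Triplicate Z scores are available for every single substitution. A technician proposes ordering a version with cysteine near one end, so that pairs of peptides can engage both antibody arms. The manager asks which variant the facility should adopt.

In PepSeq data, a newly introduced lone cysteine generally reduces enrichment, however far it lies from the epitope.

**Question 1. Is the proposed control likely to be brighter?**

No, it will probably be dimmer. The avidity argument predicts the wrong direction for this assay. The evidence comes from few antibodies, so check the existing scan: divide each flanking cysteine variant's Z by wild-type Z and take the median. A value below one indicates a penalty.

**Question 2. Would another amino acid reliably raise the signal?**

None is known to do so. Other flanking replacements can produce large gains or losses, but the identity of the residue does not predict which. Sort them by amino acid and compare their spread with the wild-type replicates to see this.

**Question 3. How should the facility choose?**

It should shortlist cysteine-free variants that exceed the wild-type range in every replicate, then retest those exact peptides. Position and padding must stay fixed, since changing them can shift Z severalfold. Calling the winner a tighter binder would require a separate affinity measurement.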